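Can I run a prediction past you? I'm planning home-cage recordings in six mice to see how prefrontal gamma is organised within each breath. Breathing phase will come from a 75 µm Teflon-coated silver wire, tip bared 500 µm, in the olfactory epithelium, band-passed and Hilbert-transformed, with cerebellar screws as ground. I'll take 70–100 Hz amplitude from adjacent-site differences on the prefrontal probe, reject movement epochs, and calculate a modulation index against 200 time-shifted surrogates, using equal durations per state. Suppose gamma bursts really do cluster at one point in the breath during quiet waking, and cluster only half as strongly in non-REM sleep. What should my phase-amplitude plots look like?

Your phase axis depends on the nasal wire, so I first considered that it reports an epithelial potential rather than airflow itself. That potential is driven by air passing over the sensory epithelium and follows nasal breathing cycle by cycle, including during sleep. A fixed lag would only slide the curve sideways. To halve its depth artificially, you would need roughly 65–70 degrees of extra random phase jitter in sleep, which is unlikely with regular non-REM breathing and a clear trace. Just avoid labelling Hilbert zero as inspiration onset without calibrating it.

Breaths are also asymmetric, so Hilbert phase may be unevenly sampled and the peak somewhat skewed. Taking the mean amplitude in each bin handles the uneven sampling, and the remaining distortion is unlikely to create or hide a twofold difference. Gamma conducted from olfactory structures is another possibility, but your adjacent-site differences should remove most of it.

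You should see one hump per breath in each state, with a trough roughly half a cycle away. Normalise each curve to its own mean, since overall gamma amplitude may change with state. Quiet waking should then show the deeper modulation, and non-REM about half the peak-to-trough excursion. For illustration, waking might run from 0.8 to 1.2 and sleep from 0.9 to 1.1. The peaks should roughly align if the preferred phase is preserved, although weaker clustering alone doesn't guarantee that. The averaged surrogates should be nearly flat, provided the shifts span many breaths, and both states should exceed them given enough data. If you use the usual entropy-based modulation index, it scales approximately with the square of modulation depth, so half the depth gives about a quarter of the index. If you meant that the index itself halves, expect the sleep curve to be about 70% as deep.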